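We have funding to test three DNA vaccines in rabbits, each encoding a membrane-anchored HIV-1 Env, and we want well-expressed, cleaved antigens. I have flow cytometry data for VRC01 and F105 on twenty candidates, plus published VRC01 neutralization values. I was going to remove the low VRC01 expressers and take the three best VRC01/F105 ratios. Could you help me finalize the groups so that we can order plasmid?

Hold the order, because both filters could remove the antigens you want. The glycan at position 197 can shield the CD4 binding site so that an abundant, cleaved Env hardly stains with VRC01 or F105. Your published values won't catch this, since an Env neutralized at 0.1–1 µg/mL can still stain marginally. Rebuild the shortlist from all twenty.

1. Establish expression with both 2G12 and PGT121. They largely ignore cleavage, but an isolate may lack either epitope.
2. Run dilution series of cleavage-dependent PGT151 and PGT145 and non-neutralizing F105, b6 and 39F. Don't substitute PG9 for PGT145, as it can bind uncleaved Env just as well.
3. Calculate (sample − mock for the antibody)/(sample − mock for the marker). Derive cutoffs from cleaved and uncleaved controls using that same marker.
4. Shortlist candidates with high PGT151 and low non-neutralizing scores, giving VRC01 no veto. This matters most for your groups. Remove strong non-neutralizing binders, and reserve expressed Envs that bind neither set. PGT145 is supportive, though some cleaved Envs lack its epitope.
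5. Pair shortlisted and reserved Envs with their cleavage-defective mutants. Non-neutralizing binding should rise in the mutant, perhaps only twofold, while expression holds steady.
6. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that recognizes each isolate. Require gp120 with little gp160 beside an uncleaved control. Shedding induced by soluble CD4 cannot tell you the cleaved fraction.

Choose your three from those confirmed. If one binds VRC01 poorly and has the 197 glycan, an asparagine-to-aspartate change there may restore binding. Verify that quaternary antibodies still bind and 17b stays low.

The evidence for this problem is narrow, so only restaining will show whether your ranking changes. Passing these checks doesn't establish better immunogenicity, and any soluble booster protein needs its own evaluation.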